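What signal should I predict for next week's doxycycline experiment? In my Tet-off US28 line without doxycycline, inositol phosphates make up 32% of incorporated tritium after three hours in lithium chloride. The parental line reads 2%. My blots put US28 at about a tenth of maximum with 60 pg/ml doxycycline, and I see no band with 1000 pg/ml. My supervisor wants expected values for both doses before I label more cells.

Convert protein to signal with a saturating curve, S = R(1 + K)/(R + K). Here R and S are the fractions of protein and signal remaining, and K is the relative expression giving half the plateau. Starting with K = 0.1, your 60 pg/ml dose gives S = 0.55. The predicted reading is 2 + 0.55 × 30, or roughly 18% of incorporated label.

Straight proportion would give 5%, understating the receptor's contribution about fivefold. US28 behaves as if it has a sizable reserve without agonist, although the limiting step is uncertain.

For 1000 pg/ml, tell your supervisor that the reading may stay well above 2%. Leaky expression below your detection limit could sustain a fifth of the signal or more, so keep the parental line as your blank.

These estimates have limited support and may shift between clones. Include zero and 1–1000 pg/ml doxycycline next week, quantify bands against serial lysate dilutions, and calculate S = (reading − parental)/(untreated − parental). Then refit K, checking the lowest points especially.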